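When you use a point mutant to assign a function to one interaction, you usually confirm that it still co-immunoprecipitates its other partner and then call it selective. If that partner is held at two sites, this control can pass even though one contact is lost.

Alix binds the nucleocapsid (NC) region of HIV-1 Gag through its Bro1 domain and the p6 region through its V domain. The Bro1-V fragment (residues 1–702) carrying the CHMP4-site mutation I212D still pulls down full-length Gag, although the evidence for this is anecdotal. On unquantified blots, wild-type Bro1-V pulls down Gag lacking p6, but the mutant does not. The likely reason is that I212D impairs the NC contact while the p6 contact sustains the full-length pull-down.

This matters because overexpressed Bro1-V inhibits virus release, whereas its I212D mutant has little or no effect. Lost CHMP4 binding, lost NC binding or both could explain the difference. A shorter fragment, Broi (residues 1–202), binds Gag and inhibits release without binding CHMP4, although it may act differently from Bro1-V.

Whichever explanation is right, start with these steps.

1. Use the exact construct from your functional assay for binding controls, because I212D spares Gag binding in isolated Bro1. The control is informative when the wild-type version of your construct binds and the mutant is expressed comparably.
2. Test wild type and mutant side by side against the full-length partner and versions lacking one binding region at a time, with matched inputs. The test is working if wild type pulls down each version. A mutant that loses a truncated partner has a further binding defect, whether direct or indirect.
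3. If you find such a defect, learn which contact the function needs by disabling each in a matched background. The test is working if the unaltered control keeps its effect. If the effect survives, that contact is dispensable. For example, Bro1-V still inhibits release when F676D disables its p6 site. If the effect needs the contact your mutant has lost, that mutant cannot show whether the intended interaction also matters.

The hidden defect applies to Bro1-V I212D overexpressed with Gag in 293T cells. Whether it extends to full-length Alix, other mutations, endogenous expression or other protein pairs isn't established, so check those too. For a partner with a single contact site, the usual full-length control remains appropriate.

If your mutant binds the full-length and truncated partners like wild type, favor the interaction you meant to disrupt as the explanation. If it loses a truncated partner, treat the phenotype as confounded and do not assign it to that interaction alone.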